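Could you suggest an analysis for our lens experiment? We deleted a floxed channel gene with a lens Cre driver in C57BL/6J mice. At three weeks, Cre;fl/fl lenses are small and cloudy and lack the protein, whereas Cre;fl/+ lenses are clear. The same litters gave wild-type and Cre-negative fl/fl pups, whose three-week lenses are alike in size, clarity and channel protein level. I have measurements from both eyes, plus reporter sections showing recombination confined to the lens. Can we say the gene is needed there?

The standard comparison is Cre;fl/fl against Cre;fl/+, and its weakness is that only the first group has two engineered alleles throughout the body. That misleads when the insertions damage the gene before any recombination. Your fl/fl pups without Cre, however, have normal protein and normal lenses at the same age and on the same background. The unrecombined allele works in this tissue, so use the standard comparison.

1. Measure lens diameter and grade opacity with the genotypes concealed.
2. Treat the mouse as the experimental unit, combining its two eyes into one value for each measure.
3. Compare Cre;fl/fl with Cre;fl/+, allowing for litter, and report the differences with confidence intervals. Both groups carry the driver, which accounts for effects of Cre itself.
4. Show the protein loss and reporter pattern next to the phenotype, and include the two groups without Cre in that figure.

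You can conclude that normal lens growth and transparency require the gene in the recombined lens lineage. That conclusion needs no new allele or further breeding.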